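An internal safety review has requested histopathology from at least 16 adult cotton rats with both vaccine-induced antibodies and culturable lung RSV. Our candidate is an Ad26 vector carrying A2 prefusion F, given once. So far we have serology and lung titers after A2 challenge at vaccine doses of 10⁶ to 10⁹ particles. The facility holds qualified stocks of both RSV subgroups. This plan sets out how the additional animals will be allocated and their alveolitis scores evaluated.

The vaccine antigen and existing challenge virus both come from A2. With that match, seroconversion almost guarantees lung protection, and a tenfold higher inoculum would mainly risk more background alveolitis.

We will instead use RSV B Wash 18537 at 10⁵ pfu on day 49, with necropsy on day 54. Our existing doses would cross-protect, so most animals will receive 2×10⁵ particles, fewer will receive 6×10⁵, and a small group will remain at a protective dose.

Because support for this window is limited, a pilot in twofold steps will locate approximately 75% seroconversion. Enrollment will equal 16 divided by the pilot's seropositive, infected fraction. A fraction of one third would mean 48 animals, plus reserves.

Prechallenge binding or neutralizing antibodies will count as seropositivity. Seropositive infected, seropositive protected, and seronegative infected animals will each be tested against mock-vaccinated, previously infected, and formalin-inactivated vaccine controls, since pooling can mask modest increases. Validity requires significantly greater alveolitis in the formalin-inactivated group than in both other controls. Conclusions will be limited to this animal model.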